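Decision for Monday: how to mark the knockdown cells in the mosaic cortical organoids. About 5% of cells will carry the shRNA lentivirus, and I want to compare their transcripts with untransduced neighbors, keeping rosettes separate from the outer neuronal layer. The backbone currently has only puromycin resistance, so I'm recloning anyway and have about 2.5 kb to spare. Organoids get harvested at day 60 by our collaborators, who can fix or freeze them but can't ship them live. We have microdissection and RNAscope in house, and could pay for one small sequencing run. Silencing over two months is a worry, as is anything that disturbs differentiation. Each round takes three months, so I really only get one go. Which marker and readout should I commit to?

Commit to nuclear H2B-EGFP, read out by RNAscope with anti-GFP staining on fixed sections. At 5% labeling in packed tissue, microdissection would collect parts of neighboring cells, whereas imaging lets you compare individual cells within each zone. The histone fusion also stays in nuclei after freezing, when soluble GFP would leak out.

Full-length EF1α plus H2B-EGFP is about 2.3 kb. I'd remove the puromycin cassette, since selection would kill your neighbors, and use the space for a compact UCOE to reduce silencing. Avoid CMV. Ideally, put a miR-E-style hairpin in the marker's 3′ UTR so that GFP reports the same transcript, and revalidate knockdown. Silenced cells can still pass as untransduced, so check target RNA in both groups. Run a matched non-targeting vector to control for marker and viral effects on differentiation.

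Ask your collaborators to fix half the organoids in fresh 4% PFA overnight at 4°C, sink them in 30% sucrose, and freeze them in OCT. Cut at 12 to 14 µm and use the RNA and protein co-detection workflow, because retrieval and protease treatment weaken GFP. Define zones with SOX2 and a neuronal marker, aim for at least six organoids per condition across several batches, and treat organoids as the replicates. Score where labeled cells end up too, since knockdown may shift their fate.

Have the other half frozen unfixed. If you need discovery beyond a candidate panel, spend the sequencing run on these: microdissect the zones from thick sections, release nuclei, sort GFP-positive and negative pools, and use low-input RNA-seq. That needs a sorter and a yield pilot, so I wouldn't stake the whole round on it.

Before committing the cohort, confirm knockdown in 2D cultures. Then have spare organoids harvested around day 25 to check expression and rehearse both workflows while there is still time to adjust them.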